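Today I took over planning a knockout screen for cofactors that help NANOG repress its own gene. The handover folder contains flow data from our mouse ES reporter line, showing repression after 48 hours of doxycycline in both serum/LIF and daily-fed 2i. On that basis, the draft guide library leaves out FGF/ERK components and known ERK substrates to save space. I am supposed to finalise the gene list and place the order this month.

Those exclusions assume that 2i kept ERK off for two days, and I cannot assume that. CHIR99021 lets phospho-ERK climb back from about 8 hours after feeding, despite 1 µM PD0325901 and even without doxycycline. PD alone in serum/LIF keeps it down and is expected to abolish autorepression. We could be omitting the very genes we want, so the order has to wait.

First, I will split the line into serum/LIF with no inhibitor, 1 µM PD, 3 µM CHIR, or both, plus our serum-free 2i, and allow at least two passages. The PD-only culture matters most.

Second, I need evidence from our own cells, since the timing comes from one background and other labs report mixed results. I will blot phospho-ERK and total ERK at 1, 4, 8, 12, 16 and 24 hours after feeding on both days, with PD and 2i sharing a membrane. Wherever signal returns, I will titrate one drug at a time to find doses that hold it down.

Third, each medium gets its own wells with and without doxycycline, because the inhibitors shift baseline Nanog. From three or more biological replicates, I will take background-subtracted medians at 48 hours and compute repression as 1 − (induced/uninduced).

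Fourth, I will confirm good induction everywhere. A weak clone or a largely Nanog-low culture would barely repress anyway.

Finally, I will decide on the library. If repression is lost under steady suppression but retained where phospho-ERK rebounds, I will cross-check with 2 µM SU5402 without CHIR and restore the excluded genes. They stay out only if repression survives suppression verified over all 48 hours.

It would still be an inference that leftover ERK explains the old 2i data. I can test that by keeping CHIR, adding enough PD or an ERK inhibitor to block the rebound, and seeing whether repression goes too.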